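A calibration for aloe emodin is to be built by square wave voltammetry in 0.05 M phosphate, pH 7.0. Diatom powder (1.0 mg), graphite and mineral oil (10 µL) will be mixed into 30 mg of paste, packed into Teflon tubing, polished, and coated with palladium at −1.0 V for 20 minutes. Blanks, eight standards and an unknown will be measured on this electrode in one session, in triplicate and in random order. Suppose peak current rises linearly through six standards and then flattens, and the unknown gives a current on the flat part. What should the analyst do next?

Let's start with what produces the current. We are reducing and reoxidising the quinone of aloe emodin, much of it probably adsorbed on the electrode. A linear rise followed by a plateau is what we expect as the surface fills, although limited solubility could give a similar shape. Either way, many concentrations give almost the same current on the flat part, so we cannot read a value from it.

Could the handmade surface be misleading us? Mixing, polishing and palladium deposition certainly can change the sensitivity from one electrode to the next. Here, though, every blank, standard and unknown shares one electrode in one session, so that variation does not enter the comparison. Progressive fouling would follow run order, and with randomisation it would mostly produce scatter instead of a tidy plateau at the two highest standards.

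Could the unknown give that current with no aloe emodin in it? Oxygen or background currents from palladium would also appear in similarly handled blanks and low standards, so they are unlikely to explain a signal as large as the plateau. Another quinone could overlap, but we have no particular reason to suspect one, and we can compare peak position and shape with the standards.

So we dilute the unknown in the same pH 7.0 phosphate and measure it again on the same electrode under the same conditions. We might try fivefold and tenfold, going further if necessary, until two dilutions fall within the linear range. We fit only the six linear standards, read off the concentrations and multiply by the dilution factors. Agreement between the two corrected values confirms that we have left the plateau. Until then, we report only that the unknown is above the linear range.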